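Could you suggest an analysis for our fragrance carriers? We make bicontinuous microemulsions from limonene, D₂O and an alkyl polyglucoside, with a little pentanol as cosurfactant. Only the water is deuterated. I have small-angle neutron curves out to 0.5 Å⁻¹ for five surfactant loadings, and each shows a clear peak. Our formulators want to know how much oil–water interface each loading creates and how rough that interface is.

Your glucoside headgroups can make the standard tail fit misleading. They probably form a separate scattering layer, whose extra signal lowers the fitted roughness t and raises the area S/V even when the fit looks good. That explanation is untested, so check each curve directly.

1. Obtain the period d and correlation length ξ from a Teubner–Strey fit to the peak.
2. Fix the incoherent background independently, subtract it, and provisionally fit I = Kq⁻⁴exp(−q²t²).
3. Plot q⁴exp(q²t²)I against q and look for a plateau beyond the peak. A shoulder that survives reasonable changes in background and t invalidates the model. Do not crop it out.
4. Calculate S/V = πφ(1−φ)K/Q, with Q = ∫q²I dq and φ the oil share of the oil-plus-water volume.
5. Evaluate (d/2)(S/V)/[φ(1−φ)]. Bicontinuous geometry gives about 6–7, and higher values suggest an inflated area.

Give your formulators d and ξ as the firmest results. Where there is a plateau, add S/V and t labelled as apparent. Elsewhere, withhold t and omit S/V or flag it as probably too high.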